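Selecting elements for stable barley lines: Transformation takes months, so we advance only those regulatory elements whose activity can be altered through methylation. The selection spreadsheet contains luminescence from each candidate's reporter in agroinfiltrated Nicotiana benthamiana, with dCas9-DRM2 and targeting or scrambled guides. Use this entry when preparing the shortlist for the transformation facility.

Every treatment in the spreadsheet tests added methylation, which the leaf may already have supplied.

1. Retest apparent nonresponders with the demethylase dCas9-TET1, or you may discard methylation-dependent candidates.
2. Use central and terminal guides singly, because editing seems local.
3. Advance elements that respond relative to scrambled guides and dead enzyme, which controls for binding.
4. Bisulfite sequence before rejecting any, since evidence for host methylation is sparse and editing can fail.
5. Test addition to saturated elements in methylation-free budding yeast, but reject none on that basis, because plant regulators are missing.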